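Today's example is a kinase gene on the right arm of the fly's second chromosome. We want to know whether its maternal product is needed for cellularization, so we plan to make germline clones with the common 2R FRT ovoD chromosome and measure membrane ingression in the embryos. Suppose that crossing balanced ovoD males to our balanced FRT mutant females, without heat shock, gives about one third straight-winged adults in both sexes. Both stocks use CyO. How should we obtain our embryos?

We should use ovoD in the ordinary way, and I want you to see which fact settles that.

You may remember that this particular chromosome is zygotically lethal over alleles of grainyhead. For that gene, the females you need never appear, and you have to make clones over FRT42D GFP and pick out the nonfluorescent embryos. Whether the lethality extends to mutations in any other genes is unsettled, so the question for a new gene is simply whether mutant/ovoD females live.

Now look at our cross. Each parent passes on CyO half the time. A quarter of the zygotes get two copies and die. Of the three remaining classes, two have curly wings, and the third is mutant over ovoD. One third straight-winged adults, daughters included, is exactly what full viability predicts. Our future mothers survive, whatever the cause of the trouble with grainyhead.

So here is the procedure. First, repeat the cross with hs-FLP on the fathers' X chromosome, making sure that the mutant and ovoD chromosomes have the same FRT site. Second, give the larvae an hour or two at 37 °C, and repeat that the next day. Leave one vial unshocked, so that you can confirm that its straight-winged females are sterile. Third, collect straight-winged virgins from the treated vials. Fourth, mate them to wild-type males, since our question concerns the maternal product. Finally, collect timed embryos and measure ingression alongside embryos from clones of a wild-type FRT chromosome.

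Only germ cells that have lost ovoD can finish making an egg, and recombination has made those cells homozygous for our mutation. The ovary does the sorting for us. For this kinase, we set up the ovoD cross.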